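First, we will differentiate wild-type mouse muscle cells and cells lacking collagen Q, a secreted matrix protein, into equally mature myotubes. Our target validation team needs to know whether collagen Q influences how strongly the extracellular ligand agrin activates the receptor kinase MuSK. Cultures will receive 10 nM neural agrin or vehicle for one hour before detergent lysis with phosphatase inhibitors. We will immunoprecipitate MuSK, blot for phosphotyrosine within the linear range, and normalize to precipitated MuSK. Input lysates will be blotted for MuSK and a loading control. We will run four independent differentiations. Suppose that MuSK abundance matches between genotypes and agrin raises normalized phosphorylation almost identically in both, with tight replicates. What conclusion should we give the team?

Equal phosphorylation per unit of MuSK looks like a clean negative, and the measurement itself seems sound. Phosphatase inhibitors protect the signal, the blot is in its linear range, and matched maturity removes a major source of differences between cultures. With four tight replicates, I doubt that noise is hiding a large effect.

A linear blot does not mean that the cells are responding linearly, though. Neural agrin acts at subnanomolar concentrations, so 10 nM is probably saturating. If the half-maximal concentration were 0.1 nM in one genotype and 0.5 nM in the other, simple saturation would give 99 and 95 percent of the maximum. A fivefold difference in sensitivity would almost disappear. That matters for collagen Q, which associates with perlecan and the MuSK receptor complex and could plausibly alter how agrin is retained or presented.

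Then there is the denominator. Normalizing to precipitated receptor works when that receptor represents the pool the ligand can reach. Agrin reaches only surface MuSK, through LRP4, while detergent also releases MuSK from the secretory pathway and endosomes. A matrix partner could change surface retention without changing total abundance. Fewer surface receptors, each more strongly phosphorylated, could then give the same ratio, and the input blots would not reveal it. However, this requires two changes to cancel almost exactly, so I see it as a limit on claims about individual surface receptors and a less likely explanation than saturation.

The team should hear that losing collagen Q does not detectably change phosphorylation of the total MuSK pool after one hour of 10 nM agrin, and that its influence on agrin sensitivity remains open. I am fairly sure that dropping the target on this result would risk a false negative. Before they decide, I would run an agrin titration from about 10 pM to 10 nM, using surface biotinylation to compare the accessible MuSK pool between genotypes.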